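Dear colleague,

An enzymologist would naturally assume that extra iron only helps an iron-dependent enzyme. Yet if the product contains an oxygen–oxygen bond in a ring, the supplement can replace it with an isomer, probably because free iron breaks that bond. The enzyme gets credit for the wrong molecule.

Likewise, people preparing RNA for sequencing expect their copying enzyme to attach a handle only where the RNA ends. But byproducts containing the primer also appear, possibly because the enzyme treats the primer's free end similarly. In both cases, a trusted step makes something extra that passes inspection. Now to your project.

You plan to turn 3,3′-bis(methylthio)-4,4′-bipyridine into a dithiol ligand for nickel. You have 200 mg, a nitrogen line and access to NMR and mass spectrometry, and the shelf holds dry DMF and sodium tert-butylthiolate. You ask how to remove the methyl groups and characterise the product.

Those methyls need forcing conditions, which may reach other bonds too. Hot thiolate would be your added iron, and the aryl–sulfur bonds your overlooked primer end. With excess sodium tert-butylthiolate in DMF at 160 °C, a 2,2′-bis(methylthio)biphenyl can expel one sulfur and give mainly a dibenzothiophene. Your sulfurs flank the biaryl bond in the same way, so I suspect a similar closure, though it isn't established for bipyridines. You could mistake that symmetrical, methyl-free product for your ligand.

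Try thiolate on 10 mg, starting cooler and sampling early, with no guarantee that this preserves both sulfurs. Before asking whether you have thiol or disulfide, count sulfurs by soft-ionization accurate mass. Losses of 28.031 or 30.047 retain both, whereas 62.019 means that one has gone. If the protons beside the biaryl bond move strongly downfield, hold back the nickel until you have that mass.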